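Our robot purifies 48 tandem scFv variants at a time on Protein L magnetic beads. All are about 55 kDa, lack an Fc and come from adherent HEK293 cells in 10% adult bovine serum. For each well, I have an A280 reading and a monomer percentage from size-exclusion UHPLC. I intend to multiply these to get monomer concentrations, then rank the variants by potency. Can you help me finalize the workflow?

Check what contributes to that absorbance first, or weakly expressed variants may look falsely weak in potency. Beads use the same ligand as columns, and Protein L eluates can contain bovine IgG despite the binding tables. Albumin–product complexes may also appear, while bovine kappa chains near 50 kDa would be integrated as monomer.

The evidence comes from plasma and is narrow, so test representative eluates and a medium-only well by bovine IgG ELISA. If carryover matters, exchange into PBS at pH 7.2, mix with Protein G beads, apply the magnet and **transfer the supernatant**. Your Fc-free variants should stay in solution while IgG leaves with the beads. Verify each variant's recovery, and calculate clearance as 1 − (final IgG mass / starting IgG mass).

Kappa chains may still remain. Collect the UHPLC monomer fractions, avoiding the leading shoulder, and silver stain about 500 ng on 8% gels with and without reductant. Light-chain dimers should move from 50 to about 25 kDa, unlike intact product. Blot for albumin and product, then rank using the cleanest fractions alongside antigen-negative controls.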